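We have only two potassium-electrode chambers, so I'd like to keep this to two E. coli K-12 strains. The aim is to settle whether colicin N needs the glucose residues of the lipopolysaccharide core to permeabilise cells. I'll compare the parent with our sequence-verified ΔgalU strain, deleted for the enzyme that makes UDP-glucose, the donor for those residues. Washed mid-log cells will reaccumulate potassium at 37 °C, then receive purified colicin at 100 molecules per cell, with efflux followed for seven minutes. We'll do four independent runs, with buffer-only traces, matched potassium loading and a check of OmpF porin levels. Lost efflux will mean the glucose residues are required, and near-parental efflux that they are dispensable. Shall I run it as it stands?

For this comparison to work, efflux has to report colicin action, the mutant has to retain the toxin's entry machinery, and its core has to lack glucose.

Matched potassium loading and buffer-only traces cover a mutant that fills poorly or leaks. The parent will show whether the dose and seven-minute window are adequate. Core defects can reduce OmpF, which colicin N needs, but that is being measured.

The absence of glucose is the part I am taking on trust. Sequencing establishes that galU is gone, but says nothing directly about the lipopolysaccharide. The deletion acts on donor supply, so any other source of UDP-glucose could feed the intact transferases. K-12 retains the GalU homologue GalF, and I cannot assume that residual synthesis is zero. A small supply might leave mostly truncated cores with a minority still carrying glucose.

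Would a minority matter? A cell has on the order of a million lipopolysaccharide molecules. If just 1% carried glucose, that would be ten thousand potential binding sites for a hundred colicins, and very few pores are needed to drain a cell's potassium. Near-parental efflux could therefore occur even if glucose were essential. The low dose does not protect me, and none of the planned controls would expose this. A gel showing mostly truncated core could miss such a minority too.

I can address that without a third chamber by blocking attachment itself. WaaG adds the first core glucose, and the later ones depend on it, so deleting waaG should remove them whatever the UDP-glucose supply. It also avoids disrupting the donor's other uses. However, the outer sugars go with it, and inner-core phosphorylation can fall. Lost efflux with adequate OmpF would thus show a need for the glucose-dependent core structure, without proving direct binding to glucose. Retained efflux would be good evidence of dispensability.

I would not run it as it stands. I would keep two strains but replace ΔgalU with a verified, nonpolar ΔwaaG mutant of the same parent, confirm the expected truncation on a lipopolysaccharide gel, and run the rest as planned.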